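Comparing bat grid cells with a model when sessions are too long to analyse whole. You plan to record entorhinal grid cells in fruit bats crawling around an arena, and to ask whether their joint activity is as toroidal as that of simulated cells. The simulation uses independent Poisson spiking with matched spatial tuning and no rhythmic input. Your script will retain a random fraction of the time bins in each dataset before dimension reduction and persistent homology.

The choice of bins can decide such a comparison, even when both datasets are treated alike. In rats foraging in open fields, with data reduced to six principal components and 1,200 points, random bins give a drastically weaker torus than the most active vectors. Non-oscillating Poisson cells go the other way. Bats may or may not follow rats, so test your own pipeline.

1. Take one recording and a simulation matched in cell count and mean rate. Scores fall with fewer cells, and including cells also tuned to head direction can lower them.

2. From each, extract the 15,000 vectors with the highest summed activity and a few random sets of 15,000.

3. Process all sets identically. Score H1 and H2 separately against an ideal torus, and require both to match well.

4. See whether switching rules changes the ranking or the torus verdict beyond the spread across draws.

5. Add an oscillating simulation. Sum cosines at 200 logarithmically spaced frequencies from 1 to 50 Hz, with amplitude 0.25/√f, raised to 0.5/√f at 4 Hz and 0.8/√f at 8 Hz. Set negative values to zero, multiply every cell's rate by this one signal, and rescale to preserve mean rate. Analyse it under both rules. Shared oscillations make the most active vectors the better choice in a simulation, which merely raising rates does not. With those vectors, it also matches rat recordings better than plain Poisson cells do, though its frequencies might need adjusting for bats.

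6. If step 4 changes the conclusion, a sensible first move is to make both rules the main analysis for every dataset, with about 20 draws and simulation runs. This displays the dependence without settling which rule is more faithful.

Keep one rule and mention the check if the bat conclusion survives. If it changes, publish both results and do not call the torus absent on the strength of either alone.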